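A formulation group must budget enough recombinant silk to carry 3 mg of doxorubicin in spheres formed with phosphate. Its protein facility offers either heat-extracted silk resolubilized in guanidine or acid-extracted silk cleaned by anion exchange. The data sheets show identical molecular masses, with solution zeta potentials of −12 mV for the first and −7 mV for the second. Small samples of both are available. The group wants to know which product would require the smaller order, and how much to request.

Silk stocks can swap their charge ranking when they assemble into spheres, so these data sheets cannot settle the order.

**1. Which product might go further?**

The acid-extracted silk might, despite its weaker charge in solution. Without guanidine treatment, its spheres can be about twice as negative and bind enough extra doxorubicin to cut the required mass by roughly two-fifths. That expectation rests on little evidence, so test the samples.

**2. How should the order be calculated?**

Salt out each sample with ten volumes of 2 M potassium phosphate at pH 8, recording sphere yield and zeta potential in 10 mM NaCl. Soak 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous drug. If C µg/ml remains in the supernatant, loading L is (25 − C) µg/mg. Under those loading conditions, the group needs 3,000/L mg of spheres. Dividing by the fractional yield gives the silk order.

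**3. Would the estimate survive an added guanidine step?**

It would need rechecking. Precipitating the stock and redissolving it in guanidine thiocyanate removes the differences in sphere size and texture, but whether charge and loading follow is unknown.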